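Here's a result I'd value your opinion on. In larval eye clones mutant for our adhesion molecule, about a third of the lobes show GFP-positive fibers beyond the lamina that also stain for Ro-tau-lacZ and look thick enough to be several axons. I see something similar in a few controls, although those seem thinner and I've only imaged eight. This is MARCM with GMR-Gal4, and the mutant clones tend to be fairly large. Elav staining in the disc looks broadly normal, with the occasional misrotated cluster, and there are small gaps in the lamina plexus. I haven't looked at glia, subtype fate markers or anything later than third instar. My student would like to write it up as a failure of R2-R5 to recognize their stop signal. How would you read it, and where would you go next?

I'd read this as a possible R2-R5 overshoot phenotype, but first rule out Bolwig's nerve, the larval optic nerve. It runs past the lamina, carries Ro-tau-lacZ and expresses GFP with GMR-Gal4 despite Tub-Gal80, so it mimics a thick mutant bundle. Expect one per intact lobe, though damage or shallow stacks can hide it. Trace your bundles back: the nerve crosses the disc from the mouth hooks, whereas clonal axons start at GFP-positive disc cells.

It is too early to claim failed recognition of a stop signal. GMR-Gal4 also labels R7 and R8, which normally enter the medulla, so thick GFP bundles prove little. Your evidence is the Ro-tau-lacZ, but some R2-R5 axons near the nerve overshoot even in wild type, and a few of eight controls could be the same rate as a third of mutants.

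If the difference holds with the nerve excluded, my first bet is disturbed adhesion among axons or with lamina glia, given the bundles and plexus gaps. Misplaced glia come next, then altered subtype fate, which Elav would miss. I'd work in this order:

1. Score about 30 lobes per genotype blind, ideally one per larva, against parental FRT controls matched for clone size and ommatidial rows. Identify the nerve, then measure the number and width of the other lacZ bundles beyond the plexus.

2. Check GFP and lacZ overlap in single sections of your existing stacks, then make small clones with hs-FLP, keeping unshocked siblings to confirm the nerve's appearance. Isolated mutant axons overshooting would support a cell-autonomous stopping defect, whereas errors confined to large clones or involving GFP-negative axons suggest a collective or environmental effect.

3. Stain for Repo and inspect the glial rows at the gaps. If you use ey-FLP, it can make mutant brain cells that GMR-Gal4 won't reveal, so repeat with the more eye-specific ey3.5-FLP.

4. Stain discs for Senseless, Prospero and Runt. Ectopic expression in R2-R5 would suggest they have acquired R7 or R8 properties. Occasional misrotation alone wouldn't worry me.

5. Examine adults with Rh1-lacZ to see whether R1-R6 axons remain in the medulla, and confirm with a second allele or GMR-driven rescue. Start these crosses now, since they take longest.

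Rescuable overshoot in small clones, with normal glia and fates, would make your student's model reasonable. If only large clones show it, report a requirement for orderly lamina targeting. For now, if fibers remain besides the nerve, I'd write that "Ro-tau-lacZ-positive fibers extend beyond the lamina" and give both frequencies.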